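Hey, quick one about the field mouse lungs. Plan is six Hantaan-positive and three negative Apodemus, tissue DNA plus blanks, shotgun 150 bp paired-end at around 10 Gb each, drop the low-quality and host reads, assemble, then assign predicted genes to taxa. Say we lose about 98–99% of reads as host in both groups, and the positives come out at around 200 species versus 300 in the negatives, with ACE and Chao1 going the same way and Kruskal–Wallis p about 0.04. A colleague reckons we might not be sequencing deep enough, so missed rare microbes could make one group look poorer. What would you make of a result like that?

In shotgun sequencing of tissue, the depth that counts is what remains after host removal, which here is roughly 100–200 Mb per mouse. That will miss rare organisms and leave many unassembled, so your species counts aren't a full census. But to make the positives look poorer, the shortfall would have to fall mainly on them. With the same sequencing effort, similar host loss and the same pipeline in both groups, there's no reason to expect that. Subsampling to equal non-host read counts before assembly will take care of the animal-to-animal spread.

So I'd read it as lower detectable richness in the Hantaan-positive lungs, by about a third, after removing anything attributable to the blanks. ACE and Chao1 are consistent with that, though they use the same data and aren't independent confirmation. With six mice against three, a p of about 0.04 means the groups barely overlap, but the size of the gap is only loosely estimated. I'd plot all nine animals and report it as an association with infection in a small field sample.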